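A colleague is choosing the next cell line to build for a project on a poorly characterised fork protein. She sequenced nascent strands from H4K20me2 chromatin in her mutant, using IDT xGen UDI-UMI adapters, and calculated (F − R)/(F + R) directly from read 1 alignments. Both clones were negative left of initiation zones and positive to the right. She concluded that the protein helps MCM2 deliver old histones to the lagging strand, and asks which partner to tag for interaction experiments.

Review: The choice of partner depends on a strand assignment that is probably backwards. Her formula assumes that read 1 matches the nascent strand, whereas SCAR-seq with xGen UDI-UMI adapters is reported to sequence the complement. Since she worked directly from alignments, she should multiply her scores by −1, giving (R − F)/(R + F).

Her curves then become positive on the left and negative on the right. Old histones therefore favour the lagging strand in the mutant, which suggests impaired delivery to the leading strand. That resembles POLE4 loss and makes POLE4 a better first candidate than MCM2, although a shared bias does not prove an interaction.

She should confirm the orientation before building anything, because the adapter claim rests only on a methods note citing the manufacturer. Her two clones would agree under either sign. What she needs is H4K20me2 from a known mutant, prepared with the same adapters and analysed identically. MCM2-2A should come out strongly leading, or a POLE4 knockout moderately lagging. Once the corrected score reproduces that, she can start tagging.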